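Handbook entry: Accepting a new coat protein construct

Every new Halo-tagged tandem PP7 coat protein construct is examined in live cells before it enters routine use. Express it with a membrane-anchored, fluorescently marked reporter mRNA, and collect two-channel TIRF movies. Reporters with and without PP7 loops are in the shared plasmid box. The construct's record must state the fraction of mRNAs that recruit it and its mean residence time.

1. Plan for repeated visits of roughly 3 to 4 s. Nanomolar affinity in vitro does not ensure lasting binding in cells. This estimate rests on one system, so run a pilot.

2. Measure residence on one loop with about 1 nM ligand and 100 ms exposures. Space frames by a tenth of the dwell or less, starting at 0.3 s, because intervals of 10 s or more miss most visits.

3. Minimise gap bridging, since the next spot is often another molecule. Fit on times, allowing for the detection limit and truncation.

4. Change laser power and test a tenfold weaker loop. If only the mutation appreciably shortens visits and the RNA remains visible, treat signal loss as dissociation.

5. Measure recruitment separately with about 100 nM ligand, imaging every 2 s for 5 min. Accept any mRNA colocalised for at least 8 s once, because working loops are occupied intermittently. Use cells with more than 15 mRNAs and include the loop-free control.

6. Never apply that threshold to residence data, where it would remove about nine tenths of visits.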